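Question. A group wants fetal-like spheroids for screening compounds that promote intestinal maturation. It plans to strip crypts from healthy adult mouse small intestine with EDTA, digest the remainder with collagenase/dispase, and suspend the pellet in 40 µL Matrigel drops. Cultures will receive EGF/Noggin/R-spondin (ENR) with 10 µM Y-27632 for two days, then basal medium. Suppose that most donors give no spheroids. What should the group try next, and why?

Model answer. Death after dissociation is the usual suspect, but the standard protection against it, Y-27632, is already in the medium.

More telling is that the cells pass straight from tissue into a surrounding matrix, without ever lying on a surface. A living cell can still need a cue to begin dividing. Flattening against a substrate may supply one by imitating a wound, although that mechanism has not been demonstrated.

Here the drops leave out that opportunity, and roughly two thirds of donors can be expected to fail. The group could wrongly decide that these spheroids are too unreliable to support a screen.

It should next separate attachment from embedding, which makes most or all donors productive. Each well of a 24-well plate is coated with 150–200 µL Matrigel and allowed to set. The washed pellet is spread over it in about 250 µL liquid ENR and left for one hour at 37°C. The medium and loose material are then removed gently, and 100–150 µL Matrigel is set over the attached cells before feeding as planned. Dividing a digest between this format and drops would test the benefit locally. Only the first seeding needs the sandwich, so the screen itself can use ordinary drops.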